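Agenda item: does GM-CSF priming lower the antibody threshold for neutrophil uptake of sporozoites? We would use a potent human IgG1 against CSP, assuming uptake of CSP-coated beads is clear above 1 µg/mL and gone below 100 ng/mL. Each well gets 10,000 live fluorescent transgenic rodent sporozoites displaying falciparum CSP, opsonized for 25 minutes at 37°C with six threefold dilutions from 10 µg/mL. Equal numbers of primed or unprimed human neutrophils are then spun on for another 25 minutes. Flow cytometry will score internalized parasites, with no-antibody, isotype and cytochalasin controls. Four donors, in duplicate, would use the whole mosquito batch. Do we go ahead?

Six threefold dilutions run from 10 µg/mL to about 40 ng/mL, which brackets the bead transition but leaves only one point below 100 ng/mL. That is adequate only if sporozoites behave much like beads. Live sporozoites differ in antigen density, move, and shed CSP when antibody crosslinks it. A potent antibody can also immobilize or damage them during 25 minutes at 37°C, before any neutrophil arrives.

If primed cells showed uptake at lower concentrations, a lower threshold would be plausible. The no-antibody and isotype wells would expose a general increase in phagocytosis, and pairing within donors handles donor variation. Cytochalasin helps identify surface attachment, although it also stops parasite motility and so cannot by itself distinguish engulfment from active entry. These controls make a clear shift reasonably interpretable.

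Overlapping or flat curves would be much harder to read. Priming might do nothing, but uptake might instead be saturated at every dose, or shedding might remove the opsonin throughout the range. Antibody damage could also make parasites leak a cytoplasmic fluorescent reporter, hiding uptake at the very doses expected to give the most. None of the controls would reveal this, since the no-antibody and isotype parasites escape that damage. These are risks rather than certainties, but the beads cannot exclude them, and with just one parasite per neutrophil there may be little signal to spare. Four donors would repeat the same failure while consuming the whole batch.

Do not commit the batch yet. First dissect a small share of the mosquitoes and run one donor's primed and unprimed cells across a wider range, from 100 µg/mL to 1 ng/mL in tenfold steps, with parallel neutrophil-free wells to count parasites that remain fluorescent. If fluorescence holds and uptake rises clearly with dose, center the six dilutions on that rise and run the four donors, giving up duplicates if parasites are short. If fluorescence collapses or no rise appears, hold the remaining mosquitoes while you work out a stable label or shorter opsonization.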